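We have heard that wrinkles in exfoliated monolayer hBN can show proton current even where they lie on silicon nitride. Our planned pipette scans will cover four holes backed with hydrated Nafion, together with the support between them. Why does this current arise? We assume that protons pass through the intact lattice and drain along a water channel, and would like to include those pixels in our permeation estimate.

Some wrinkles do carry proton current over the support, and they can extend from one hole into the area around another. Crossing the crystal and then following a water-filled cavity is a likely explanation. Entry through small cracks or travel along a wet outer surface could produce the same signal, however, so these pixels do not by themselves measure permeation through intact hBN beneath the probe.

The analysis will therefore classify them by location. After applying Nafion, we will record one atomic force micrograph spanning all four holes and superimpose the settled currents. With the wrinkles outlined, we will draw the blank on flat supported regions that avoid both wrinkles and rims. A blank drawn from the full support would be inflated by the very current in question.

Any supported signal above the noise with no wrinkle leading to a hole will be examined for leakage or damage. Signal that follows such a wrinkle will be reported as supported wrinkle current, with its route unassigned, and left out of the permeation estimate.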